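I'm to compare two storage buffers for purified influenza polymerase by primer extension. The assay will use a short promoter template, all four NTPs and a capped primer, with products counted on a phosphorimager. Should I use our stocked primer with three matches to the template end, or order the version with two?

A primer and a free nucleotide could want the same spot here, and a badly placed contender tends to get crowded out. Rapid test strips can fade that way, probably because excess detector antibody covers sites needed for capture.

For that to threaten my assay, the extra match must seat the primer poorly. In tilapia lake virus polymerase, it reaches past the +1 template base towards a sequestered one. Weak extension then disappears when the nucleotide matching +1 is added, probably through competition.

But mine is the influenza enzyme, which seats its template one position further in and uses capped primers with either ending equally well. Template position is what governs the overlap, and here it accommodates three matches. I'll use the stocked primer with all four NTPs and compare the buffers directly.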